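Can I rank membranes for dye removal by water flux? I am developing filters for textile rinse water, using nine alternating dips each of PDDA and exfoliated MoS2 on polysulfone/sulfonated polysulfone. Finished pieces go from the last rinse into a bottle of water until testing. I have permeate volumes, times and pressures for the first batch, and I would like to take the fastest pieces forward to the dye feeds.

Your fastest pieces might have lost some coating. Films like yours can detach in water if they have never been dried, so look in the bottles for thin brown skins and examine the supports for bare areas.

For the next batch, follow the last rinse with 10 minutes at 60 °C, and bottle the pieces afterward. This probably improves contact with the support. Avoid drying them through, because the support then loses its permeability.

With PDDA, expect to give up around two fifths of the flow. PDDA-functionalized reduced graphene oxide, matched in size to the MoS2, brings the cost nearer one fifth.

The evidence for better adhesion is visual and covers a single drying condition, so soak treated and untreated pieces yourself. Calculate volume/(area × time × pressure) for both, along with bare supports handled the same ways. Any drying loss beyond the support's own suggests restacking. Finally, confirm that steady-state polyethylene glycol rejection holds through storage, and rank only the pieces that pass.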